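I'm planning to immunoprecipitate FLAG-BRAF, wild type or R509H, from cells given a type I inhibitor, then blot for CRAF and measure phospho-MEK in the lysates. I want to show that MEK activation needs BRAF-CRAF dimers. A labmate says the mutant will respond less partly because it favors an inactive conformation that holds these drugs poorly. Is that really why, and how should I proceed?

That explanation is only a possibility. R509H weakens binding of representative type I inhibitors to purified kinase domain about four- to sevenfold, but the cause is unknown.

Measure your compound's binding to both proteins by tracer displacement. With little depletion, Ki = IC50 / (1 + [tracer]/Kd), using each protein's own tracer Kd. Then run the pulldowns and phospho-MEK blots over matching doses, confirming dimer loss in live cells by BRET. If binding weakens, first try doses confirmed to saturate both proteins in cells, then another compound or mutant. Attribute lost phospho-MEK to lost dimers only when the drug still binds and the dimers are gone.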